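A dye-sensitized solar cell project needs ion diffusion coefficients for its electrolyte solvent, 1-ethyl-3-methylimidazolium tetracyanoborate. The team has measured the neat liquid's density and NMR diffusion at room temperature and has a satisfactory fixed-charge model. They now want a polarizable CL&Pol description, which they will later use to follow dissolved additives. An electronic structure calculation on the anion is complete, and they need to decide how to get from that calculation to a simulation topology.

Simulated diffusion depends on charges twice: through Coulomb forces and through induced dipoles, μ = αE. Since induction energy is −αE²/2, a field error δE adds an energy error of approximately −αE·δE, which fixed-charge runs never test. CHELPG fits the exterior potential and may misassign buried atoms. This is a plausible, unconfirmed reason why it can aggregate polarizable tetracyanoborate and slow diffusion roughly four- to sevenfold in phosphonium liquids.

Atomic dipole moment corrected Hirshfeld (ADCH) charges bypass the fit. Give each atom its share w_A of the superposed free-atom densities, so that q_A = Z_A − ∫w_A ρ dr, where ρ is the anion's electron density. Each share retains a dipole, so add neighbouring correction charges that reproduce it while summing to zero. Multiwfn performs both operations.

Symmetrize the results, preserve the −1 total and then attach Drudes. Reduce Lennard-Jones well depths for cation–anion pairs alone, because weakening like-ion attraction too can greatly exaggerate mobility.

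Transfer to imidazolium is unestablished. Run both charge sets with everything else identical, and judge them by anion–anion close contacts, measured density and measured diffusion.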